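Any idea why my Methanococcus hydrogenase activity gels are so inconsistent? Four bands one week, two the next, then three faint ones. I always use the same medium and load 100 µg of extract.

Most likely your extracts are seeing different amounts of oxygen from week to week. Methanococcus hydrogenases lose activity in air and recover unevenly, so 100 µg of protein can contain very different amounts of active enzyme. Several bands may also be different assemblies of the same enzyme, which makes the pattern sensitive to handling.

I'd work through the causes in this order:

- Oxygen can get in during harvest, lysis or the run. Use sealed bottles and anoxic buffer with 2 mM DTT and resazurin, and leave gels and plasticware in the chamber overnight beforehand.
- Complexes can fall apart or aggregate. Keep lysis time, salt and detergent constant, run the gel cold, and use fresh extract or single-use aliquots frozen anaerobically.
- Staining can vary, particularly if you rely on chamber gas, whose few percent of hydrogen drifts and may be too little for some forms to show at all. Use a sealed jar flushed with 100% hydrogen at a vented gassing station, fresh 0.5 mM benzyl viologen and 1 mM TTC in anoxic buffer at pH 7, and a fixed time at 37 °C. A duplicate stained under chamber gas will show whether this matters for your enzymes.
- Cultures can differ even in the same medium. Hydrogen supply affects expression, and in M. voltae and M. maripaludis, low selenium switches on the selenium-free isoenzymes. Standardize harvest OD, gassing and shaking, and check your selenium and nickel stocks.

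The quickest test is to run saved extracts from a good and a bad week beside a fresh preparation, half of which has spent 30 minutes in air. If the old extracts now both look good, the run or stain was responsible. If air reproduces the bad pattern, oxygen is your likely culprit. Stain duplicate lanes with Coomassie to check loading and spot protein stuck in the wells.

Should the pattern still wander, measure hydrogen-dependent benzyl viologen reduction in each extract before loading. Steady activity with shifting bands points to the complexes or the gel, while variable activity sends you back to growth and lysis. Keep aliquots of your next good extract as a reference lane for every gel.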